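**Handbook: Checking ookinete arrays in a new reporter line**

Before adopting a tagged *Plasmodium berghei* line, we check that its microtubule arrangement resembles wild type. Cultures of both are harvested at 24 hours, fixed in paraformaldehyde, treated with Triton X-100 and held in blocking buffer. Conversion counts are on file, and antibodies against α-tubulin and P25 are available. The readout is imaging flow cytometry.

Most people would begin with ordinary anti-tubulin immunofluorescence, and that is correct here. Ookinetes give misleadingly weak signal when Tubulin Tracker Deep Red is applied to intact, unfixed cells, apparently because it cannot get in. That situation calls for 250 µg/mL lysophosphatidylcholine for 2 minutes and a wash. These cells have already been fixed and permeabilized with Triton, so they need no such addition.

1. Finish blocking, and distribute similar cell numbers into tubes. This keeps the amount of antibody per cell comparable between lines.
2. Set aside a control without primary antibody and single-color controls. They reveal background and allow compensation.
3. Apply anti-α-tubulin at its validated dilution and incubation time, then wash to remove unbound antibody.
4. Add the fluorescent secondary in the dark and wash thoroughly. Follow with Cy3-conjugated anti-P25 and another wash. Choose a secondary that does not recognize the P25 antibody, because surface signal could mimic the array.
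5. Suspend the cells in calcium- and magnesium-free Dulbecco's PBS and run them through 40 µm mesh, since aggregates distort shape measurements. Collect both lines at matching settings.
6. Select P25-positive events, then separate them by circularity and aspect ratio. Ignore tubulin while gating so that abnormal cells are retained. Round events can include both unfertilized females and arrested zygotes.
7. Verify peripheral staining in wild type against the background control. Reports on ookinete staining are sparse and vary between labs, so this is your check that access is adequate in this batch.
8. Score the reporter line's patterns and the proportion stained alongside wild type. If the controls are sound, a reproducible difference can be read as a likely structural change and examined by electron microscopy.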